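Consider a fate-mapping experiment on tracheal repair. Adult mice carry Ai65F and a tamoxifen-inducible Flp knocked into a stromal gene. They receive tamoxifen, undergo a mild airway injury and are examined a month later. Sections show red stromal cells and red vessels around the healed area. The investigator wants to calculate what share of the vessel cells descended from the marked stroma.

A reporter with its own promoter can turn red through recombination or without Flp, and Ai65F can do the latter in tracheal, bladder and gut vessels. If fractions f and b light up by these routes independently, the red fraction is R = f + b(1 − f). Thus R alone cannot establish ancestry. Because b is poorly characterized, measure it in identically treated reporter-only tracheas with matching copy number. Presume background until then, and exclude shared labeling. Flp can also miss most expressing cells in a given tissue, so check stromal labeling against transcripts before interpreting dark cells.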